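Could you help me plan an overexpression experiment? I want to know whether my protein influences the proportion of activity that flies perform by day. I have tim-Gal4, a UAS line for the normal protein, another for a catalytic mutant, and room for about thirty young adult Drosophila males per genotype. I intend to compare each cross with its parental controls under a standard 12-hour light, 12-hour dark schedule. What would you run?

I would run your genotypes together with four others: driven lacZ, driven luciferase and their two UAS-only controls, with backgrounds matched where you can. Expect a nonspecific shift, because tim-Gal4 alters the day/night split in young males even when it expresses these unrelated proteins. Parental controls lack a driven protein and cannot show this. Nor would a shift in your catalytic mutant settle things, as it could reflect residual activity, binding or the same artifact.

You may wonder what causes it. One possibility is that making a transgenic protein rhythmically upsets protein homeostasis in clock cells. Something else common to flies with both transgenes, such as their background or additional mini-white copies, could instead be to blame. Your design is the same under any of these explanations.

Take each male's mean activity by day (D) and by night (N), and compute (D − N)/(D + N). Work out each protein's shift from its parental controls, and set yours directly against each reporter's. Pursue a functional explanation when your shift stands clearly apart from both.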